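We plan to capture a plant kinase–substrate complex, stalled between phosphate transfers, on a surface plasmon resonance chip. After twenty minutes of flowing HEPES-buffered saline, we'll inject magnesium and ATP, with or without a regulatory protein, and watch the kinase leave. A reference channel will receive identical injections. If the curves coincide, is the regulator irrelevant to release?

Bulk refractive shifts from the injections are the familiar concern, but your reference channel lets you subtract those.

Consider instead the long rinse. Continuous separation depletes loosely bound components, so what you measure may differ from what you loaded. Native gels can likewise split a cross-linker-treated complex that holds together in solution, possibly at a weakened contact.

Your flow might sweep ADP from the kinase. That is the probable reason why washed aPKC–Par6–Lgl responds to ATP without its regulators: the exchange step they control has been bypassed. Your curves could coincide for that reason too, so test it before concluding anything.

Repeat with about 10 µM ADP and 10 mM MgCl₂ flowing right up to the injection. Then inject 100 µM ATP with or without regulator, keeping ADP equal in both because it competes. If rinsing was concealing regulation, ATP-only release should slow and the regulator should restore it.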